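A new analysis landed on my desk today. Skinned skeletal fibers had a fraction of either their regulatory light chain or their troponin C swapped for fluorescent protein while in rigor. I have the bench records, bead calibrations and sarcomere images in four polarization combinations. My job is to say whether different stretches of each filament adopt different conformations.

Before interpreting anything, I need to predict where the probe went. My first thought is that pulling on attached heads loosens their light chains, favoring overlap. But crowding appears to win, with protein entering more readily outside overlap. I should therefore expect light chain toward the thick-filament center and troponin C in the I-band. A bright region could simply hold more probe.

I will look up sarcomere length during exchange, halve it and subtract thin-filament length. That gives the distance from the M-line at which overlap began.

Next I will fit total intensity with zonal densities, ρ, blurred by the point spread function from the beads, initially allowing 10% nonspecific signal. The mechanism is inferred and other groups' findings are mixed, so I must test this against blurred uniform labeling.

Conformation has to come from the order parameter P2, which the polarization images give independently of overall brightness. I will fit observed P2 = blur(ρ·P2) / blur(ρ), then repeat with constant ρ. I expect little change, but I need to confirm it.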